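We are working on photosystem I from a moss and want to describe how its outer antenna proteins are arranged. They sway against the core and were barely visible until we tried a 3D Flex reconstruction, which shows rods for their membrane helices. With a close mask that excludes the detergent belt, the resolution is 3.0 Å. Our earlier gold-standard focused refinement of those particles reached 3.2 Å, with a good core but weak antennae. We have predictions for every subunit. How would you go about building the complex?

Two half-maps from 3D Flex share a deformation model, so they can agree in noise as well as signal. Your close mask could hide such agreement in the surrounding solvent.

Recalculate FSC from the unfiltered halves of both reconstructions, once without any mask and once with your close one. Examine the unmasked curves through to Nyquist. A high-frequency shelf or hump found only with Flex points to overfitting. If both have it, check for duplicated particles. Compare local resolution and density in the core and each antenna too.

Should a Flex-only hump appear, distrust detail from its onset onward, despite the 3.0 Å. For antennae resolved clearly more coarsely, low-pass filter to their local resolution and fit your predictions with distance restraints, ignoring side chains. Then refine everything against the focused map under reference restraints, checking helix placement in the filtered density and model-map FSC against the focused map.

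If the tail stays near zero and the density is better, use Flex to its local resolution, though some bias remains possible. Either way, report both curves and the map behind each subunit.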